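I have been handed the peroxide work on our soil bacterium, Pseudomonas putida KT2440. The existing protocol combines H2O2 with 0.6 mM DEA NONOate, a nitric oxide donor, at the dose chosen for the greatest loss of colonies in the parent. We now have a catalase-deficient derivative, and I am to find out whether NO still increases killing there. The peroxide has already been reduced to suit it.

I should lower the donor too, starting near 0.06 mM with roughly bacteriostatic peroxide. In E. coli, a little NO fully blocks respiration and promotes Fenton damage. More NO inhibits catalase but also protects against H2O2, so without catalase, 0.6 mM can cancel the sensitization I am seeking. Those doses may not transfer to Pseudomonas. I will therefore find the lowest dose that stops oxygen consumption and test up to fivefold higher. Combined survival below the product of the single-agent surviving fractions will indicate sensitization beyond catalase.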